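Spots on a phosphopeptide array can lose antibody staining after exposure to a phosphatase that has been mutated to be inactive. The reason is unknown, although clinging protein and contaminating enzymes are candidates. Comparing active enzyme with buffer alone can therefore overcount its substrates.

Similarly, concentrated acid and base, fed into a shallow well to switch a surfactant on and off, raise vortices that look driven by surface tension. Yet the vortices form when no surfactant can be made, possibly because the dense feeds sink.

In each case, introducing an agent does more than supply its advertised activity. The extra effects become visible only when everything but that activity is retained.

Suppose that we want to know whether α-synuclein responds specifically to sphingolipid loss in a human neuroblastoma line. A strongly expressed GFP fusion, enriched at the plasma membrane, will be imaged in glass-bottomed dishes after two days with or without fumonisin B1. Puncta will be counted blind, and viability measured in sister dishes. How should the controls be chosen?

Just as the phosphatase comes with a protein preparation, and the surfactant with dense feeds, α-synuclein comes with a demand on membrane trafficking. A cytosolic control omits that demand, so a general handling defect could pass for specific aggregation.

In yeast, disrupted sphingolipid synthesis leaves soluble GFP unaffected, but moves otherwise harmless membrane-anchored GFP into puncta and can make it toxic. Whether human cells do likewise needs testing. Alongside soluble GFP, express GFP bearing a plasma membrane lipid anchor from the same vector and promoter. Verify its location, its harmlessness in untreated cells and its comparable abundance. Treat all constructs alike, scoring puncta and viability separately. If anchored GFP responds as α-synuclein does, report a general defect in handling membrane-targeted proteins.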